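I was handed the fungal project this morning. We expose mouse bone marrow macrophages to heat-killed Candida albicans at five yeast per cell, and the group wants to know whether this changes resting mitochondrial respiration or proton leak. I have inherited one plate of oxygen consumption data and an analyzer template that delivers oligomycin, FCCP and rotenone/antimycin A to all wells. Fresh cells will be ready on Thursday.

Both answers depend on what I subtract as non-mitochondrial consumption. The template assumes that the last reading represents the background throughout the run. In macrophages heavily infected with mycobacteria, however, FCCP followed by the inhibitors can raise that reading, sometimes past baseline. Subtracting it shrinks basal respiration and leak, or sends them below zero.

An oxidative burst is the suspected cause, and yeast can provoke bursts too. Still, the evidence is narrow, and I don't know that it extends to mouse cells or fungi. Thursday should therefore be a pilot.

First I'll open the old traces. Any that end above baseline invalidate the usual subtraction, and clipping the results to zero won't repair it. Lower endings could still hide some bias.

For the pilot, I need twelve exposed and twelve unexposed wells on one plate. After baseline, six of each will follow the template. The other six will follow the same schedule with vehicle in place of FCCP. I'll normalize to cell number and make sure the sets track together through oligomycin.

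The deciding comparison comes after rotenone/antimycin A. If the sets agree there, I can keep the usual calculation. If the FCCP wells end higher, I'll average the final minima of the vehicle wells to get a background. Exposed and unexposed cells each need their own, since yeast alone might raise it.

Basal respiration will then be the last baseline rate minus that background. Leak will be the lowest oligomycin rate minus the same number, and should fall between zero and basal.

Their difference, ATP-linked respiration, is safe either way because the background cancels. I can't know the background during the FCCP peak, so I'll work out maximal respiration with both backgrounds, note any change in interpretation, and treat spare capacity cautiously.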